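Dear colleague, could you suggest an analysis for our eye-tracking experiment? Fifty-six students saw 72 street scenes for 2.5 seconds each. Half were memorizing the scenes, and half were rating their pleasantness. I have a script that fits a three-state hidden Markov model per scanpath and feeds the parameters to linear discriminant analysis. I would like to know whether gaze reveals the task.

Plan to run that entire script at least ten times, with seeds you write down today. The fits start randomly, and with recordings this brief, one seed can give significance while another does not, even across 72 scenes. A permutation test reuses the fits and will give no warning.

1. Under each seed, refit every model with three consistently ordered states.
2. Cross-validate each scene, starting with only the first principal component. Estimate scaling, components and the discriminant on training students, with both tasks pooled for scaling.
3. Reassign task labels among students about 2,000 times and redo the cross-validation. If shuffled accuracy averages well above 50%, look for leakage before interpreting anything.
4. Tabulate mean accuracy, median accuracy, empirical chance and p for all seeds. Test the median against shuffled medians.

Please never promote the best run. If only some runs are significant, describe the finding as fragile. If all agree, you have computational stability, though replication still needs new data. Compare fixation counts and durations too, since the task may alter gaze even when classification is weak.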